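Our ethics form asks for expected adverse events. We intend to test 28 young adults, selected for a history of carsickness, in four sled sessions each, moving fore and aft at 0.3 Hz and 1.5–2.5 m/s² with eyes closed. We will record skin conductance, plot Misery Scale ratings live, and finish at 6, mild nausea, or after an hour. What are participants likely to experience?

Look at what your stopping rule takes for granted: that finishing at a moderate grade keeps the experience moderate. When numbers merely label successive symptoms, slow progress through the early ones promises nothing about the speed of the later ones.

On your plot, retching at 9 and vomiting at 10 will look comfortably distant, especially when the trace flattens. Yet with this motion some people plateau and then surge, for reasons nobody has established. Standard accumulation models won't warn you, since they always settle towards a plateau. Writing "mild nausea, with vomiting in about 1%" would understate the risk at least severalfold.

Expect almost everyone to become nauseated, and roughly a quarter, about seven of your 28, to retch or vomit within 30 seconds of reaching 6 in at least one session. The evidence is thin enough that two to fourteen is plausible.

If you keep this endpoint, list vomiting as an expected event, put a bag in each rider's hand, and stock cleaning supplies for the upper figure. If that is unacceptable, stop at the first rating of 5 or higher, or 4 for more caution, and tell the committee that neither is proven. In both cases, ask for changes immediately and never prolong a run because the plot looks calm.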